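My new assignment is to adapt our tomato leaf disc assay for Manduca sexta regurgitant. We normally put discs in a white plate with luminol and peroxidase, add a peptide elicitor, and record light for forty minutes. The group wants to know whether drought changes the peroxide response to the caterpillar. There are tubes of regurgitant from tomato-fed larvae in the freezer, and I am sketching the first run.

Dialysis comes first, with a little crude material held back for comparison. Simply swapping regurgitant for peptide could give me a flat trace from responding discs. Mythimna loreyi secretions can do that with rice, cutting light output even at 1:500. I wouldn't trust heat against a small inhibitor, and thinning the sample costs elicitor.

So I'll spin the thawed fluid, dialyze it overnight at 3.5 kDa against repeated changes of cold water, and retain the bag's contents.

That approach rests on one insect, rice and tube readings, so my plate needs its own check. I'll set up disc-free wells of water, crude and dialyzed material at working strength, with and without 2 µM H2O2, and read after five minutes. Dividing each spike's gain by the gain in water gives recovery. If dialyzed material stays well under one, it needs more dialysis and standards made up in it.

Then I'll confirm that discs respond at 1:100, allowing for swelling. Forty minutes may be too brief, so I'll record a baseline and follow treated and water wells for five hours. Any drought effect will concern the retained elicitors only.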